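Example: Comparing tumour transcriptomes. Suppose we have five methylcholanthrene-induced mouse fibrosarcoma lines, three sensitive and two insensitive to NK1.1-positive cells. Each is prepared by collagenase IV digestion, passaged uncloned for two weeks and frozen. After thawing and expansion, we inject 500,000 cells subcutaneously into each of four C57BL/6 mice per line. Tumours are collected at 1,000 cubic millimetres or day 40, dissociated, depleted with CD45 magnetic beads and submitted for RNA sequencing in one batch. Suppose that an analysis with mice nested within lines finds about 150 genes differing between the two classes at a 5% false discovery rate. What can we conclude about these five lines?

The obvious reading is that tumours from the three sensitive lines differ reproducibly in expression from those of the two insensitive lines. Because the lines are uncloned, however, different clones might take over in different mice. Could the list just record those accidents?

For that to happen, chance would have to favour similar clones in mouse after mouse, and do so in step with class across separate lines. An inoculum of 500,000 cells samples all the common clones almost identically. Even if few cells survive engraftment, random outgrowth occurs independently in each of the four mice, adding scatter that the nested analysis already counts as error. It would therefore tend to shorten the gene list. A clone that wins in every mouse is a reproducible property of that line, and belongs in the comparison.

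The straightforward reading holds. About 150 genes distinguish the CD45-depleted tumours of these sensitive and insensitive lines, with roughly seven or eight expected to be false discoveries. They are sound candidates to test for a role in sensitivity.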